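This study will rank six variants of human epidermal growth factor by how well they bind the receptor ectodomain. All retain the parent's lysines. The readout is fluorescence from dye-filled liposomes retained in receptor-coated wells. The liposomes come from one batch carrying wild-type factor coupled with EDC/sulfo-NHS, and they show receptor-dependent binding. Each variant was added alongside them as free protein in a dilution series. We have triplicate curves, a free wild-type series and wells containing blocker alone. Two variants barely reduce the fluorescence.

Random amine coupling can treat closely related proteins differently even when their lysines match, probably because other substitutions change how much attaches and which way it faces. That matters when each variant is coupled separately. Here the variants remain in solution and compete against one working conjugate, so attachment is identical across the comparison. We will use ordinary competition analysis, with no retagging.

1. Subtract the fluorescence of the blocker-only wells.
2. Divide each value by the corrected signal without competitor.
3. Fit a four-parameter logistic curve against log concentration, sharing plateaus where the data support it.
4. Report each half-maximal inhibitory concentration (IC50) with its confidence interval.
5. Rank by relative potency, calculated as wild-type IC50 divided by variant IC50.

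If a curve never reaches half inhibition, we will report its IC50 as greater than the highest concentration tested. The two poor competitors will be read as having reduced receptor-binding activity. Because IC50 depends on assay conditions, we will not present these values as dissociation constants.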